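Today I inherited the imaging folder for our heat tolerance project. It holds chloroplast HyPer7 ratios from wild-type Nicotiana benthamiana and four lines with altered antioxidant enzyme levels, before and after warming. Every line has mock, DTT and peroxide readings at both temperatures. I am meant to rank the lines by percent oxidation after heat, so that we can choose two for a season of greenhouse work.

My ranking will be only as good as each line's zero. I could just plug in the DTT readings, but these plants were built to have unusual redox balance, and in such tissue DTT sometimes oxidises HyPer7. A line with a raised zero would score as well protected, and we might spend a season on an artefact.

So I will first subtract mock from DTT for each line at each temperature, at matching delays. Anything that is not clearly negative is out. I know of the reversal in other compartments and cannot assume the answer for chloroplasts.

Next I will request chloroplast-targeted ascorbate peroxidase, with controls lacking it. I need it without DTT, because together they can raise the signal. The treatment giving the largest repeatable drop sets Rmin, and saturating peroxide without that construct sets Rmax, for 100 × (R − Rmin)/(Rmax − Rmin).

If even one line lacks a trustworthy floor, I will score all of them on declared wild-type endpoints, provided their maxima agree. Otherwise I will normalise to wild-type mock. I will recommend only lines whose advantage also shows in raw ratios.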